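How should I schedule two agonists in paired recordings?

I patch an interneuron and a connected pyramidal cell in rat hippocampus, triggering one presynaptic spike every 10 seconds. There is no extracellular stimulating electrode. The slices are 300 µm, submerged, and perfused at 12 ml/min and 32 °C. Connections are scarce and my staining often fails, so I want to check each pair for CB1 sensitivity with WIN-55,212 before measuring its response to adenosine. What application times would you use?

Use 1 µM WIN for 2 minutes, followed by roughly 5 minutes of normal ACSF with no CB1 antagonist. Keep your present flow and temperature.

People often treat WIN as irreversible because it is lipophilic and clears poorly after the customary 10 minutes or more. Antagonist reversal leaves the receptors occupied for your adenosine test. However, identifying a sensitive connection takes only partial suppression, and a brief exposure under fast perfusion can reverse unaided. Clearance depends on the slice and bath, so the same reasoning applies however you fire the axon.

Take 5 minutes of baseline first. Pool the sweeps around the dip, keeping failures, and see whether their mean lies below those of equally long baseline blocks. Look for something like a 40% reduction, although connections vary widely. Don't report this as maximal CB1 inhibition.

Start adenosine only when the IPSC is steadily back in its original range. There is little evidence on how well recovery transfers between rigs, and pairs can run down, so pilot the washout alone. If it fails, put WIN last or classify with depolarization-induced suppression of inhibition.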